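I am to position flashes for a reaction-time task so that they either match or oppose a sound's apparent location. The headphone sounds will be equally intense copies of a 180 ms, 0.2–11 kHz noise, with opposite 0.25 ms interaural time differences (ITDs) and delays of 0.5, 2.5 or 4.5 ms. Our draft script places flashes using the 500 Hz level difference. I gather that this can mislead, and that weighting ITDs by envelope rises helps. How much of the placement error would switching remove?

All three delays happen to make 500 Hz stronger on the lagging side, yet all lie within the roughly 0.5–8 ms range where listeners mostly hear the lead. The script would therefore swap my matching and opposing conditions. Plotting level differences over the full spectrum will show their sign alternating.

Rise weighting gets the direction of the overlap's bias right, so it deals with that swap. It doesn't supply a perceived angle, so I can't say how many degrees of error it removes. Nor will every trial be heard on the leading side.

I'll filter each ear's summed signal into 64 gammatone bands from 0.2 to 1.5 kHz and extract Hilbert envelopes and instantaneous ITDs. After standardizing each envelope's slope over the overlap to get z, I'll weight the ITDs by the product of the ears' 1/(1+exp(−z)) values. Then I'll read the histogram's shift and skew, averaged over bands and 100 tokens.

Matching flashes will go on the leading side, at angles set by each participant's own pointing responses.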